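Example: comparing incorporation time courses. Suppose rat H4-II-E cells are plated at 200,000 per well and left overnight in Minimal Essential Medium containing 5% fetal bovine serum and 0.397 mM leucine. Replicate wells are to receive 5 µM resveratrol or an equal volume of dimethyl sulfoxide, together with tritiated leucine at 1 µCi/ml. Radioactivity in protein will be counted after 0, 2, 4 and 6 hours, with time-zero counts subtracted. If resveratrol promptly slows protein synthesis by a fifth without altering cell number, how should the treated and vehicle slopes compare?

What I am counting is tritium in protein, which depends on both the synthesis rate and the specific activity of the leucine feeding it. Could resveratrol lower the counts with no effect on synthesis, simply by slowing leucine entry? It would have to keep the precursor's specific activity about a fifth lower for hours. At 0.397 mM, external leucine is plentiful and exchanges with the cell's pool within minutes, limiting dilution by unlabelled leucine from proteolysis. Modestly slower transport would mainly add a brief lag, and I have no reason to expect a severe block at 5 µM. With synthesis unchanged, I would expect nearly overlapping lines.

I also wonder whether the tracer could run down or labelled protein be lost. These cells should consume only a small fraction of the leucine in six hours, and most cellular protein lasts much longer than that. Turnover and secretion should affect both groups in similar proportion.

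I therefore expect two approximately straight lines starting from zero, with the treated slope about 0.8 times the vehicle slope. Treated counts should be about 20% lower at 2, 4 and 6 hours, with the absolute gap widening steadily.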